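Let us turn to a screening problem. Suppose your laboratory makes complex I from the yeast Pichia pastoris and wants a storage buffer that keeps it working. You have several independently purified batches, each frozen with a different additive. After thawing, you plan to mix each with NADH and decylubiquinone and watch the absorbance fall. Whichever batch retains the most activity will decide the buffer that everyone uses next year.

Run this screen with deamino-NADH as your electron donor. Pichia also makes alternative NADH dehydrogenase, or NDH2, which reduces quinone using NADH but essentially leaves deamino-NADH alone. In Yarrowia, NDH2 can follow complex I through nickel-affinity and size-exclusion columns, in amounts that change from batch to batch. If that happens here, your winning sample could be dead complex I with plenty of contaminant. No blank or fixed correction would rescue the ranking. I cannot tell you how much carries over in your Pichia purification, so we will build in a check.

Begin with SDS-PAGE of every batch. Look for an extra band around 60 kDa, the Yarrowia position, and identify it by mass spectrometry. Do not be reassured by a tidy native gel.

For the assay, borrow the Yarrowia conditions: 20 mM Tris-HCl at pH 7.5, 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS, at 32 °C. Add 0.5 µg/mL enzyme and 200 µM decylubiquinone. Prepare wells with and without 1 µM piericidin A, then start them with 200 µM deamino-NADH. Start a duplicate set with NADH.

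Now take the linear slope of A340 minus A380, per minute. Divide its magnitude by 4.81 per millimolar per centimeter, by the path in centimeters, and by the enzyme concentration in mg/mL. You have µmol/min/mg.

What are you looking for? NDH2 ignores piericidin, so inhibitor-proof activity found only in the NADH wells gives it away. Rank your samples on the deamino-NADH rates, before and after freezing, using inhibited fresh enzyme as the baseline. A sample sitting at that baseline has no detectable activity, and dividing by its complex I content can only magnify background.

You may go back to NADH if both donors give the same rates and inhibitor sensitivity in every preparation.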